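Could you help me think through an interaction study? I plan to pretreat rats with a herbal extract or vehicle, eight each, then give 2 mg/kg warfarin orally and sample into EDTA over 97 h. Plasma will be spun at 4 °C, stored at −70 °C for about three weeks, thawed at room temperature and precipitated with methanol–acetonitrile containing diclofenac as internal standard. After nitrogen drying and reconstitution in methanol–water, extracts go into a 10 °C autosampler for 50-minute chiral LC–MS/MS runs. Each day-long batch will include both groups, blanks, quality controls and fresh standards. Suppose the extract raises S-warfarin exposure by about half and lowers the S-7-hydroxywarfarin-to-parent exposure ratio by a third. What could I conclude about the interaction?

Greater exposure after an oral dose means that more drug reached the circulation or that it was cleared more slowly. Warfarin is already almost completely absorbed, leaving little room for a 50% rise by that route. Greater absorption would also raise parent and metabolite together, leaving their ratio about the same. Your result instead fits a fall in clearance of about a third, which should lengthen the half-life if distribution is unchanged.

The metabolite-to-parent exposure ratio reflects the metabolite's formation clearance divided by its own elimination clearance. A fall of a third therefore points to slower 7-hydroxylation, provided that the extract hasn't accelerated removal of the metabolite. Absolute metabolite exposure would be about unchanged, since 1.5 times two thirds is one, which fits slower conversion of a larger amount of parent.

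Could storage or a day in the autosampler create the difference? Losses or drift would have to affect one group much more than the other. Warfarin is quite stable under these conditions, both groups share the handling and every batch, and QCs would reveal substantial drift, so this is not a credible explanation.

Provided that the differences are clear against the variation between rats, you could conclude that the extract causes a pharmacokinetic interaction, reducing apparent oral clearance of S-warfarin by about a third, most likely through reduced metabolism that includes 7-hydroxylation.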